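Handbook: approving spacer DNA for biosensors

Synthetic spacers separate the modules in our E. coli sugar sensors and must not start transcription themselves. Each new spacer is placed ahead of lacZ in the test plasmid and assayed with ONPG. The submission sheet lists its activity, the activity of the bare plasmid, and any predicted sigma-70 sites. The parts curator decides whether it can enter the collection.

1. Withhold approval if the only evidence is a match to the bare plasmid. A spacer can suppress existing leak while adding its own transcription, leaving even precise readings unchanged.
2. Order the same spacer with every predicted −10 element disabled by one base change, because this preserves its other effects on background.
3. Measure both side by side. Reject the original if it consistently exceeds its disabled twin, since the excess indicates promoter activity.
4. Otherwise, enter "none detected from tested sites under these conditions," because prediction can miss promoters.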